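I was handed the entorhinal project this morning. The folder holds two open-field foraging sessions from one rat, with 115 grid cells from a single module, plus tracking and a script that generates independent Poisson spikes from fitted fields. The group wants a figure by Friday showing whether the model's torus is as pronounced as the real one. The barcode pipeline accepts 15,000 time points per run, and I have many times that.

Ordinarily I would draw random time points from everything, but that would handicap the recording. Its torus shows best in the most active vectors, whereas a Poisson torus shows best in random ones. Switching everything to high activity would only move the handicap to the model.

So my figure needs two columns, most active and random, each using 15,000 movement vectors. It needs three rows: recording, plain model, and oscillating model. For the last, I'll multiply every rate by the same rectified sum of cosines, averaging one, with frequencies from our spike spectra. I expect that row to resemble the first, although the oscillation explanation isn't settled.

Every panel gets six principal components, density reduction to 1,200 points, and homology through H2. I'll look for two dominant H1 bars and one dominant H2 bar, compare them with shuffles, and check that the longest H1 bar dies well after that H2 bar is born. About 20 simulations and draws should show the spread.

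If the columns disagree on the winner, the caption will say so. I won't call a torus absent because its unfavorable column looks poor.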